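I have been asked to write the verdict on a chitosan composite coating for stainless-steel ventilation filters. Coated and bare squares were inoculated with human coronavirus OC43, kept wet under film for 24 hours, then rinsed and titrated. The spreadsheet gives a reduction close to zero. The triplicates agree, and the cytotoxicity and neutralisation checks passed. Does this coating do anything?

I cannot tell yet. Bare steel filter can itself cut recoverable OC43 by four to five log over a wet day, so an active coating might merely tie with it. Evidence across steels is thin, so I will check ours by repeating with three empty sterile plastic dishes, treated and timed identically. The drop from time zero to plastic gives natural decay, and plastic minus bare steel, in log titres, gives substrate activity. If the steel is active, I will retest with about three hours of uncovered drying, crediting bare minus coated to the coating only if bare steel stays near plastic.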